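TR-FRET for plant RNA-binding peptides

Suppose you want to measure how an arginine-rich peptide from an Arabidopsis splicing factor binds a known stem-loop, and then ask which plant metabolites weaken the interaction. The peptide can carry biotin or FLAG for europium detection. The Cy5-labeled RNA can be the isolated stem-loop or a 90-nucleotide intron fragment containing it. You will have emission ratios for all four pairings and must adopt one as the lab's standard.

A basic peptide offered with streptavidin detection and a long RNA deserves attention. With Tat peptide and TAR, each of those options gives bright signal that survives deletion of the binding bulge, whereas FLAG detection with a short hairpin is weaker but inhibitable. Whether a plant pair does the same is unknown, so test all four pairings.

1. Obtain binding-site mutants of both partners, each unlabeled and labeled exactly like its wild type. Matching labels lets you attribute differences to the mutation.

2. Substitute the labeled mutants one at a time and read 665/615 nm against peptide-free wells. Require a large fall toward background, because brightness alone does not demonstrate recognition of the stem-loop.

3. Challenge the normal pair with excess unlabeled wild type and, separately, unlabeled mutant. Only wild type should compete. Otherwise, a metabolite's effect will be hard to interpret.

4. For pairings that pass, cross-titrate peptide and RNA, then titrate the europium reagent separately, since more can lower the signal.

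5. Adopt a passing pairing, however much brighter a failing one is. If all four fail, redesign the detection or RNA and return to step 2.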